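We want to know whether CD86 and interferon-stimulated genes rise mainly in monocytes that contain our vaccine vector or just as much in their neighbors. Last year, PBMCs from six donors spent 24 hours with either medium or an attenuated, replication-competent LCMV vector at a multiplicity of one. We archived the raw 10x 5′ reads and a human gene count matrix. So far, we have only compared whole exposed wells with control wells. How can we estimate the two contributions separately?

An exposed well is a mixture. If a fraction f of its monocytes contains vector RNA, a gene's mean normalized expression is fP + (1 − f)N, where P and N are the means in positive and negative monocytes. Subtracting the mock mean M gives:

Total change = (N − M) + f(P − N).

The first term estimates the bystander response, and the second is the extra response associated with vector RNA. Comparing whole wells yields only their sum, so each cell needs a label.

Those labels might seem unobtainable from oligo-dT libraries, since LCMV transcripts are not polyadenylated. In fact, the standard 5′ chemistry copies them readily, so your archive should suffice. Rebuild the reference with NP, GP, L, Z and transgene coding sequences as genes, realign exposed and mock reads, and label cells positive when any of these is detected. Expect f to be roughly one third. Check for clean mocks, and tighten the cutoff if exposed lymphocytes or empty droplets suggest ambient RNA.

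Now calculate both terms within each donor, on a linear scale. Interpret them cautiously, because N may include missed infections and P may include cells that are not productively infected.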